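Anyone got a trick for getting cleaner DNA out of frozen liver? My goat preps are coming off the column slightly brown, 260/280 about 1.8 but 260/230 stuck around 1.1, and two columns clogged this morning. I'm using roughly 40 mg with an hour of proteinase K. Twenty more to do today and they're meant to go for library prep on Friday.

You're most likely overloading the columns. Drop to 10 to 15 mg and digest for longer. Most mini kits top out around 25 mg, and excess, partly digested liver would explain the clogs, colour and low 260/230.

Try this on two samples before doing the rest. The volumes assume a DNeasy-style kit.

1. Mince the tissue finely and digest in 180 µl lysis buffer with 20 µl proteinase K at 56°C, shaking, for two to three hours or until no pieces remain. For pieces already cut to 40 mg, triple the volumes and process a third.
2. Add 4 µl of 100 mg/ml RNase A for five minutes at room temperature, since liver is rich in RNA.
3. Spin at full speed for three minutes and transfer the supernatant, avoiding the pellet and any fat, before adding binding buffer and ethanol.
4. Repeat the first wash if the membrane is still coloured. Do the second wash twice, letting it soak for two minutes.
5. Dry spin for three minutes in a fresh tube, then elute in 60 to 100 µl of warm 10 mM Tris, pH 8 to 8.5.

If the eluate is colourless but 260/230 stays low, suspect guanidine carryover, which a bead cleanup removes. If it is opalescent, glycogen is likelier, so reduce the tissue further or use a high-salt CTAB and chloroform extraction for stubborn samples. If time is short today, digest the rest overnight and run the columns in the morning.

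Your existing preps are probably recoverable with a 1x SPRI bead cleanup and two fresh 80% ethanol washes. Re-extract any that stay brown, because haem can inhibit the library PCR.

For Friday, aim for colourless DNA with a 260/230 around 1.8 or higher, and quantify by Qubit. The ratio is unreliable below about 20 ng/µl, so don't reject a dilute prep on that alone.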